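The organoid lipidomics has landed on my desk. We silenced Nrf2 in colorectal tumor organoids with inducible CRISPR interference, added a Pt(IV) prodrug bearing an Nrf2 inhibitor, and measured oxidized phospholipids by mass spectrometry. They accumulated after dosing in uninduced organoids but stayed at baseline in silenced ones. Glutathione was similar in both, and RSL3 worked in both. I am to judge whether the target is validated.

Silencing Nrf2 could also slow the reduction that unpacks this drug. Normal glutathione does not exclude that, since protein cysteines may be the reductants, and RSL3 proves only headroom. I will add free cisplatin to bypass reduction, then follow induced and uninduced organoids over time, measuring total platinum for uptake and DNA-bound platinum divided by total platinum for release. A lower ratio at comparable uptake means impaired activation. If both measures agree across conditions, target dependence is supported. Published experience is inconsistent, so I need these measurements in our own organoids.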